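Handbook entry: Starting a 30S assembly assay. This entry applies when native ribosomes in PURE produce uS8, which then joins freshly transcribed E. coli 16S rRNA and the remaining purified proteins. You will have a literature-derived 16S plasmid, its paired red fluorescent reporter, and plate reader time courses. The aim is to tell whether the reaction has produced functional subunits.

1. Measure native-only output from the orthogonal Shine–Dalgarno (SD) reporter, divided by that from a normal reporter. This leak mimics assembly and differs among laboratories, from undetectable to around 10%.
2. If it leaks, try complementing both the standard strong SD and the anti-SD, preserving spacing and supplying bS1. Poor native pairing can lower leak to background, near 2%.
3. Retest in your mixture, because that improvement may not transfer.
4. Accept new subunits reading other messages, because detection requires only that native ribosomes ignore the reporter.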